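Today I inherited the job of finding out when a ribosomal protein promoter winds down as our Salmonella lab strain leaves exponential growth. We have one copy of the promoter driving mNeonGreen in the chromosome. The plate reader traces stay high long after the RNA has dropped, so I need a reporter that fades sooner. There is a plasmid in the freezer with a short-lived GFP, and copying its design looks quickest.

That plasmid uses the AAV degradation tag, which could leave my single-copy strain dark despite its strong promoter. Proteases probably clear the smaller protein supply before it matures. I will start with the nominally slow ASV tag instead. mNeonGreen is so sensitive to tagging that ASV should already give a half-life near an hour while keeping over half the brightness. Evidence is narrow and other labs' results vary, so I will check brightness against untagged and nonfluorescent cells, then arrest translation and time the halving of the tagged-to-untagged ratio.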